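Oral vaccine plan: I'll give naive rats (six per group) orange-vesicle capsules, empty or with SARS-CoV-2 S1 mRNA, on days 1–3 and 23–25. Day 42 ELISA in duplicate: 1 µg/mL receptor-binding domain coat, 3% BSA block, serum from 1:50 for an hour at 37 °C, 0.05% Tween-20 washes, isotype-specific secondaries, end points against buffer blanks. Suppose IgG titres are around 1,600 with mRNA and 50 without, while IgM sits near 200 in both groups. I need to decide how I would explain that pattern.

IgM is near 200 even without mRNA. End points set against buffer blanks count any serum binding, so this is most likely natural polyreactive IgM or sticking to the plate or BSA. Any vaccine-induced IgM could have waned by day 42, 17 days after the last dose.

Could the same background explain the IgG? It would have to be far higher in the mRNA group, yet both groups are naive and share the vesicles and assay. Controls put IgG background at about 50, and 1,600 is 32-fold higher, or five doubling dilutions. I would report a vaccine-induced, class-switched IgG response to the receptor-binding domain, with IgM at baseline.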